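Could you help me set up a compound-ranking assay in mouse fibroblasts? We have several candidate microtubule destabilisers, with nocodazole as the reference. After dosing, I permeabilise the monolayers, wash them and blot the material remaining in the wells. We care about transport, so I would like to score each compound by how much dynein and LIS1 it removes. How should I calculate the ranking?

Base the ranking on tubulin, because a dynein score could put your best compound last. Your wells retain nuclei. When nocodazole strips tubulin from this kind of residue, dynein and LIS1 go up, as do dynactin and BICD2. The likely destination is the nuclear envelope, which withstands the wash. Their bands thus show the balance of departures from microtubules and arrivals elsewhere.

1. Run a dose series beside vehicle and nocodazole, trying the reference at 6 µM for one hour and adjusting by tubulin staining.
2. Extract all wells identically, for five minutes at 4°C in microtubule-stabilising detergent buffer, and dissolve the remainder in 8 M urea.
3. Load matched cell equivalents without normalising to dynein. Calculate tubulin loss as 1 − (treated/vehicle), compare compounds at matched doses, and confirm with MAP4 or EML4.
4. Examine dynein separately by microscopy, with and without drug and before and after extraction, starting at the nuclear rim.

I am extrapolating from fractionation of one human cell line, so use the nocodazole wells to establish how your fibroblasts behave.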